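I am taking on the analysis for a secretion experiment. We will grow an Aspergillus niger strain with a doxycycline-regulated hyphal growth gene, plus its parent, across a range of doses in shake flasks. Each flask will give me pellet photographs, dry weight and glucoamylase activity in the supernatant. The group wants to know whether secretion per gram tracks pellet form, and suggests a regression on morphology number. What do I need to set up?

I need predictors that move when the pellets change, and morphology number may not. One such A. niger mutant partly regains parental form at higher doses without improving its score, because reduced solidity counteracts the better aspect ratio. Its larger size goes unrecorded too. If ours does likewise, I could wrongly conclude that secretion is unrelated to form.

My priority is therefore to set diameter, area, aspect ratio and solidity against the parent's at each dose, keeping the combined score beside them.

I also cannot assume that less solid means less healthy. If solidity slips as pellets get rounder, I will try a blinded look at about 20 well-traced pellets per strain and dose, then remeasure after trimming fringes with one setting that protects the cores. A more parental fringe, plus a decline that trimming removes, would suggest outgrowth without proving it. A worse fringe or a lasting decline I will log as a defect.

I will plot activity per gram against each trait separately, with one point per flask, marked by strain and dose.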